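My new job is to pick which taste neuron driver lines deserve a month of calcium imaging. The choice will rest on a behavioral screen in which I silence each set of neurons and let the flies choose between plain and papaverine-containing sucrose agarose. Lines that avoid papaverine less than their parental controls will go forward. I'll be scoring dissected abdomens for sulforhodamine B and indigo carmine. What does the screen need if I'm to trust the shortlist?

A hit is a line that eats papaverine, so above all I have to be able to see those meals. That argues against our routine dye swap, because indigo carmine appears to grow less visible over time when papaverine is in the food.

Suppose a silenced line happily eats both foods. If the blue from the papaverine food disappeared, I'd see red guts and conclude that the flies still preferred plain sucrose. Any that ate only papaverine would look as if they hadn't fed. Combining those plates with the opposite arrangement would merely halve the distortion, and I could discard the line I most want.

I'll use a single pairing for every genotype: papaverine with sulforhodamine B at 0.5 mg/mL, and plain sucrose with indigo carmine at 0.25 mg/mL.

The price is that dye and food are confounded. That is less serious when comparing groups handled alike, and I'll estimate each genotype's dye preference on red-versus-blue sucrose plates. The microscope time goes to lines whose weaker avoidance isn't accounted for by those plates.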